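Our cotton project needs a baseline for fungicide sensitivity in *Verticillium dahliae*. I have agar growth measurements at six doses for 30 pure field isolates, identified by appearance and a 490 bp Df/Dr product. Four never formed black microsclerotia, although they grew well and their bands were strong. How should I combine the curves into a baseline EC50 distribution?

The four cultures without microsclerotia deserve attention. *V. dahliae* can lose these structures in culture, but *Gibellulopsis nigrescens* never makes them, also occurs on cotton and can be Df/Dr-positive. Your baseline might therefore pool different fungi. Dropping those four is no solution, since they may be genuine, and *V. isaacii* or *V. longisporum* could be among the others.

Get good ITS1/ITS4 reads for all 30. Align them to verified references for the ten *Verticillium* species and *G. nigrescens*, trim to the shared region, and bootstrap a tree rooted on *Gibellulopsis*. Assign names from the tree, regardless of band strength or top database hit, and add actin sequences for doubtful cases.

Retain isolates in the *V. dahliae* group that also lack the 310 bp A1f/A1r product in a run with a successful positive control. This removes *V. longisporum* with matching ITS.

Finally, fit each retained isolate's growth, relative to its untreated control, against log dose. Report the geometric mean and range of the EC50 values, listing other species separately.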